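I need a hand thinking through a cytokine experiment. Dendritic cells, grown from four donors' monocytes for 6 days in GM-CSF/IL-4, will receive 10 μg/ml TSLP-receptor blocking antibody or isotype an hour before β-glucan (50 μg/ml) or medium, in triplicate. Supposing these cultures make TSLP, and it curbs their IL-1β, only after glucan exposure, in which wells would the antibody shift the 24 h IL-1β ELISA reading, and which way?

The antibody should raise IL-1β in the β-glucan wells, compared with β-glucan plus isotype. In the medium-only wells, antibody and isotype should read alike, probably near or below the detection limit.

β-glucan triggers IL-1β production and, on your assumption, also induces the TSLP that curbs it. With isotype, that feedback works normally. With the blocker already on the receptors when TSLP appears, the restraint is weakened and more IL-1β accumulates over 24 hours. The size of the rise depends on how strong the feedback is and how completely you block it.

Without glucan, there is no TSLP signal to interrupt and little stimulus for making IL-1β. Blocking an idle receptor should therefore change nothing.

Six days in GM-CSF and IL-4 could give these cells a TSLP response that dendritic cells in the body lack. That would matter if you extended the finding to those cells, but your question concerns these cultures, and the antibody and isotype wells share the same differentiation history. It does not alter the prediction.

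For the analysis, average the triplicates and compare antibody with isotype within each of the four donors, since absolute IL-1β output can vary widely between people. The pattern to expect is an antibody-dependent increase confined to the glucan-stimulated wells.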